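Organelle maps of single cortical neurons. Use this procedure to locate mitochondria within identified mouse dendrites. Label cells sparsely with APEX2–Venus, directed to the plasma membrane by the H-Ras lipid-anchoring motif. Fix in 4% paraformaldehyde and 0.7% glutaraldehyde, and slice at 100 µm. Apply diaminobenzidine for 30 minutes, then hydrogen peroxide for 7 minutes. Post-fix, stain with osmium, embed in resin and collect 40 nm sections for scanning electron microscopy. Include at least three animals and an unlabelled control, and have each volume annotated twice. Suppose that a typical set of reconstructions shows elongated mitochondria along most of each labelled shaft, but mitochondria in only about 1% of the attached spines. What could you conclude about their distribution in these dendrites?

The label is an electron-dense deposit formed on the inner face of the plasma membrane, and a spine has much more membrane for its volume than a shaft does. Could the deposit be hiding mitochondria in spines? To turn a common occurrence into a 1% one, it would have to conceal nearly all of them. A mitochondrion is roughly 200 nm or more across, so it would span about five or more sections and occupy much of a typical spine head. The diaminobenzidine polymer is densest near the enzyme, and even where it spreads into the cytoplasm it does not readily cross membranes. A mitochondrion would therefore remain a distinct profile against the darker surroundings, as it does in the labelled shafts. An occasional thin tip might be missed, but that would not change the pattern.

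You can conclude that mitochondria in these dendrites lie overwhelmingly in the shaft, where they extend along most of its length, and only rarely occupy spines. This is the expected arrangement for spiny cortical neurons, whose spine necks are often narrower than a mitochondrion. For most spine synapses, the nearest postsynaptic mitochondrion is therefore in the parent dendrite, often close to the base of the spine.

Report the fraction of shaft length containing mitochondria and the number of occupied spines out of all those fully reconstructed. Give both for each animal, along with the agreement between annotations, and state whether a mitochondrion entering only the neck was counted. The result describes the sampled cell type, age and cortical region at the moment of fixation: about one spine in a hundred contains a mitochondrion at any one time.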